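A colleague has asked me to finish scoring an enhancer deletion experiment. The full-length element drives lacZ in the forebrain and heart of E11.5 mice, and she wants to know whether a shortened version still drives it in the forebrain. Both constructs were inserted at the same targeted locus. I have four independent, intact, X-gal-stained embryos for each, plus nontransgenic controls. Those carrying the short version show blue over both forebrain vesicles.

The mention of heart made me pause, because heart-positive embryos can harbour unnoticed liver activity. The liver's redness and its place below the heart probably disguise the blue, which is why ruling it out takes xylene-free histology. But her question is about the forebrain, where neither obstacle exists and the stain is readily visible from outside. I see no reason to cut these specimens. I'll compare them whole with the full-length and control embryos, require the same pattern in two independent embryos, and send her the positive/scorable counts for forebrain.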